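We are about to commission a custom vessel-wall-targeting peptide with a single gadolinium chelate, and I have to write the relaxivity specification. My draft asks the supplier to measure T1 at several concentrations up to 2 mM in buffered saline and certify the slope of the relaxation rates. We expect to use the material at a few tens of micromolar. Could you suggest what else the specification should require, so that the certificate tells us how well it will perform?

Require a separate r1 at each of about 0.02, 0.2 and 2 mM Gd, calculated as [1/T1(sample) − 1/T1(buffer)]/c with T1 in seconds and c in mM. For this class of peptide, r1 can rise about twofold across those concentrations. A certified slope could then meet your threshold even though the material falls well short at the concentration you use. Self-assembly is the favoured explanation for such rises, but your specification need only capture the values.

Ask for a Gd assay of the stock, triplicate samples, replicate buffer blanks and the raw T1 values, with field and temperature stated. The dilute result needs particular care, as 1% errors in the rates can become about 5% in r1.

Also request an equivalent plain Gd-DOTA series. When both compounds drift, the supplier should recheck the blank and dilutions. When only your peptide rises, treat the change as real.

Allow a single certified slope only if the three values agree within error. Otherwise require all three, and apply your acceptance threshold at 0.02 mM.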